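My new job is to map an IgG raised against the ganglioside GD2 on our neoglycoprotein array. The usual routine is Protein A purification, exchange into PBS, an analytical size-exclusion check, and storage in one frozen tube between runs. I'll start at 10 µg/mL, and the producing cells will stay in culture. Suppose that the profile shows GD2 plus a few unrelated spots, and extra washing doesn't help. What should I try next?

I'd be tempted to keep adjusting the assay, but every attempt would reuse the same sample and stress it once more. If handling has given a protein new binding, probably by making it aggregate or partly unfold, that kind of troubleshooting feeds the problem.

My antibody would have met acid during elution and then ice in plain buffer. Either could make it look less specific than it is, and I might drop a useful clone. In particular, freezing IgG without stabilizer can produce discrete false glycan signals while size exclusion looks fine.

Adding protection to the old tube isn't known to undo anything, so I'd purify a new batch, neutralise it promptly and follow with preparative size exclusion. I'd profile some unfrozen, then add one volume of 1 M trehalose to four of the remainder, for 0.2 M, before freezing single-use aliquots. I'd run old and new together, using dinitrophenylated BSA and the Kdo trisaccharide as damage indicators. If handling was responsible, the stray spots should fade in the new batch while GD2 remains.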